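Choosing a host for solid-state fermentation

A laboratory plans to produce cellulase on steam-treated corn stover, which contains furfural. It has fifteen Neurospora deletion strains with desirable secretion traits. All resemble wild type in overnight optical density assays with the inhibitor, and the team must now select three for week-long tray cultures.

Host selection requires a further measurement, because normal growth in wells can coexist with furfural sensitivity on solid medium. How commonly this happens is uncertain, so check every candidate. Grow replicated agar colonies beside wild type for several days, using no furfural, a moderate dose and a strong dose. Record the initial delay separately from the subsequent extension rate, and express each treated rate as a fraction of the untreated rate. Favor hosts that perform at least as well as wild type in both formats, then verify them on stover.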